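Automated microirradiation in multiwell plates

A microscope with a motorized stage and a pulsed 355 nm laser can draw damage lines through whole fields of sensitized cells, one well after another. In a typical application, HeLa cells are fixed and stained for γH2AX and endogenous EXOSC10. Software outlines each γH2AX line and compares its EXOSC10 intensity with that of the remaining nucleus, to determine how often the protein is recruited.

Automation inherits the difficulty faced by a human observer: intense nucleolar EXOSC10 overwhelms faint lines, and recruitment is undercounted. Treat each well with 40 nM actinomycin D one hour before the laser reaches it, staggering additions accordingly. The resulting inhibition of RNA polymerase I lets EXOSC10 spread through the nucleoplasm. Selectivity is essential, since concentrations that also stop polymerase II suppress recruitment. The improvement is known only qualitatively, so first compare treated and untreated wells on your platform, including unirradiated wells to check release and background γH2AX.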